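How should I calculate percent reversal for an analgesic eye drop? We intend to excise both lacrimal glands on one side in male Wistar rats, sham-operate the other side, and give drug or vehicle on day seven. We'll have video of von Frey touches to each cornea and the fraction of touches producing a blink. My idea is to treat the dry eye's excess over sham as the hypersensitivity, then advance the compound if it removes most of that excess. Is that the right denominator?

First check what that excess is made of. On day seven in this model, the dry eye blinks less than sham during pressure, but often blinks just after the filament comes away. Sham eyes seldom do that. An any-blink score therefore shows an excess that conceals a reduced pressure response. Your drop could shrink it by suppressing release blinks, or by lowering the pressure response still further, and one reversal figure wouldn't tell you which.

Here is how I would run it.

1. Use the same hold and the same post-release window throughout. To pick them, try pilot clips with both the tip and the lids in view.
2. Restrain each rat and apply a 0.008 g filament to the central cornea ten times per eye. Expect sham eyes to blink during about half of the presses.
3. Most importantly, give each press one yes or no for a blink during pressure and another for a blink on release.
4. For every group and session, report pressure, release and pooled percentages. The pooled percentage is 100 × (presses with either blink) / (all presses), so nothing counts twice.
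5. Score equally long stretches without stimulation and compare them with the release windows, since dry eyes blink more anyway.
6. Compare dry with sham, and drug with vehicle, both with and without release blinks.

Don't describe fewer release blinks as pain relief, or discard them as artifact, because their cause is unknown. The pressure score isn't established as the true measure of sensitivity either. Capsaicin responses and spontaneous blinking can't break the tie, as both are up at one week while pressure blinks are down.

If you need a raised response under either scoring rule, this model has one at four and eight weeks. Wherever your comparisons agree, state the rule and do your calculation. Where they disagree, as you should expect on day seven, show the drug's effect on both scores, and don't advance it as reversing hypersensitivity on the pooled number alone.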